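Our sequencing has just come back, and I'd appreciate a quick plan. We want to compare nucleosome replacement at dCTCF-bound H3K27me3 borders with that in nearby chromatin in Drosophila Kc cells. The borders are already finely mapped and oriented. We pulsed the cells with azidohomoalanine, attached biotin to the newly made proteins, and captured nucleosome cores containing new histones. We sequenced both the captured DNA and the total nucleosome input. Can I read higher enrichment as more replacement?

You can read it that way. Trouble at these borders arises when H3.3 abundance stands in for replacement, because the variant can peak where replacement is locally slow. Your azidohomoalanine pulse measures the incorporation of new histones itself, so no such substitution is involved.

Scale both libraries for depth and divide captured signal by nucleosome input, which accounts for occupancy. Drop bins with very little input, average across your oriented borders, and compare the border region with its flanks. Report higher ratios as faster average replacement and lower ratios as slower.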